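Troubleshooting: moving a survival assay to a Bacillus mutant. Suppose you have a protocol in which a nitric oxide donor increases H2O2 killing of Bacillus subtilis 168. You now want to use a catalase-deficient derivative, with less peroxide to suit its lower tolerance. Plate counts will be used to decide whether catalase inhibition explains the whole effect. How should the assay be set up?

Add a lower donor dose. In catalase-deficient E. coli, the DEA NONOate dose that works better in wild type fails to increase peroxide killing, while a tenth of it succeeds. Reducing only the peroxide therefore hides a second pathway in that species.

Pick an H2O2 concentration that stops your mutant growing without killing it. Test no donor, your standard amount and one tenth of it, all with and without peroxide. Look for combined survival that is below the product of the two single-agent surviving fractions by more than your replicates vary.

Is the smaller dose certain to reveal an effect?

No. The low-dose advantage isn't established outside E. coli or with other donors, and even there its cause is unknown. Comparing the doses is how you find out for Bacillus.

Should both come up empty, vary both agents and the sampling times further before reporting no detectable sensitization, which still leaves other targets possible. Stay with the standard amount if it sensitizes. If only the smaller amount does, adopt it and treat the standard result as a false negative.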